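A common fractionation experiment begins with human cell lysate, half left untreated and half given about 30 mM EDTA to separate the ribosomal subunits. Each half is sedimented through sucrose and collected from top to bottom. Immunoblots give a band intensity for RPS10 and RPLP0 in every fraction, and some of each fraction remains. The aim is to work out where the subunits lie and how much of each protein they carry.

A band reports where a protein is, whether or not it is still attached to a ribosome. Each profile is therefore the sum of a bound pool and a released pool, and it traces the subunit only when release is small.

Removing magnesium loosens rRNA and breaks that condition. RPS10 appears to be released essentially completely, so its profile peaks at the top, while RPLP0 is partly released. Subunit positions must therefore come from the scaffolds themselves, 18S and 28S rRNA, measured in each condition.

Now let S(i) be the unsaturated band signal in fraction i, and p(i) the proportion of that fraction loaded. The whole fraction contains an amount proportional to S(i)/p(i). Let L be the light fractions lacking the corresponding rRNA. It follows that:

Released share = [sum of S(i)/p(i) over L] / [sum of S(i)/p(i) over all fractions].

Both sums require the loading zone, or released protein goes uncounted. Reading the ratio as release also requires intact rRNA and full-length protein. Near-total RPS10 loss rests on limited qualitative evidence, so calculate the ratio for your own treated and untreated samples.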